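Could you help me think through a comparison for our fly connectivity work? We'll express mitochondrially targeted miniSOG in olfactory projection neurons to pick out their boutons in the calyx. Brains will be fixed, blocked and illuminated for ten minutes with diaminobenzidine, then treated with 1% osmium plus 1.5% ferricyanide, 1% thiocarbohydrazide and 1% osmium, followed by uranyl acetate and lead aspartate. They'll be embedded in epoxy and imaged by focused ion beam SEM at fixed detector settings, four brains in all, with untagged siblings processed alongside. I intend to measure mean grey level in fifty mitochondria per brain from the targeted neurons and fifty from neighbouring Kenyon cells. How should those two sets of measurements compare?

If this comparison failed despite clean controls, the likeliest hidden step would be the heavy-metal staining. Untagged siblings show that there is no spurious deposit, but cannot show that a real deposit remains visible once osmium, thiocarbohydrazide, uranium and lead have stained every mitochondrion.

To erase the difference, ordinary mitochondria would have to approach the tagged ones in metal content, or both would have to saturate the detector. That is unlikely here. Oxidised diaminobenzidine forms an osmiophilic polymer that adds binding sites within the mitochondrion, and thiocarbohydrazide amplifies the osmium bound to that polymer as well as to membranes. Untagged mitochondria should retain a lighter matrix between their cristae, and detector clipping would be evident in the histogram.

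Projection neuron and Kenyon cell mitochondria might also differ naturally, but this should be small beside the deposit, and the same comparison in the siblings would reveal it.

The targeted mitochondria should therefore be clearly more electron-dense than those of neighbouring Kenyon cells in each brain, with perhaps some overlap from weakly labelled profiles. That means lower mean grey levels in inverted, TEM-like images, or higher values in raw backscatter images. Kenyon cell mitochondria should resemble those in untagged siblings.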